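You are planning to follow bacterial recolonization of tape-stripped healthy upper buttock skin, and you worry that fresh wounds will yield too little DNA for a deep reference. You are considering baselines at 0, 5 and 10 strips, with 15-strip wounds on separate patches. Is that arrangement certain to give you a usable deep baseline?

No. It is workable, but the counts rest on limited evidence and outcomes differ from lab to lab. Without shallower baselines you risk having no deep reference, because about 15 strips can leave bacterial DNA undetectable by swab and qPCR.

Try your tape on three to five volunteers, with separate patches at 0, 5, 10, 15 and 30 strips, plus swab, tape and extraction blanks. Keep the arrangement if 10 reliably exceeds background and 15 doesn't. Otherwise, begin with the deepest reliable level as baseline and adjust the wound depth.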